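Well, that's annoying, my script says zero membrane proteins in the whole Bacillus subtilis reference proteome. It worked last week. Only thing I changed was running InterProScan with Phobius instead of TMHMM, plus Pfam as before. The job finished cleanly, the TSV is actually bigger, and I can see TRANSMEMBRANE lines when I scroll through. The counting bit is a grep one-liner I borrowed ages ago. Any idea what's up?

Your grep is almost certainly looking for "TMHMM" or "TMhelix", whereas Phobius labels its helices "TRANSMEMBRANE". There's no need to rerun the job.

1. Count unique proteins, since each helix gets its own line: `awk -F'\t' '$4=="Phobius" && $5=="TRANSMEMBRANE" {print $1}' results.tsv | sort -u | wc -l`
2. If that still gives zero, list the labels actually present and adjust the match: `cut -f4,5 results.tsv | grep -i phobius | sort | uniq -c`

Don't just grep for "Phobius", because it also reports signal peptides and cytoplasmic and non-cytoplasmic regions, which is why your file grew. Expect roughly a quarter of the proteome, a little over 1,000 proteins, with a modest difference from last week because the predictors disagree on borderline helices and signal peptides.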